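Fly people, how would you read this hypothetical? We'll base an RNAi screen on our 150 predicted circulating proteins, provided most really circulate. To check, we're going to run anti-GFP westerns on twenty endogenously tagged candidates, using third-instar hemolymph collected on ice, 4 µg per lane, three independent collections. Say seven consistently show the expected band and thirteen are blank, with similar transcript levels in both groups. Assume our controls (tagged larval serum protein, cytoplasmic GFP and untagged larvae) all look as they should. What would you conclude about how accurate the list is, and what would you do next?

Similar transcript levels tell me the two groups start out alike, but a protein has a long way to go before it becomes a band. It must be translated, folded with GFP attached and secreted, and processing may separate the tag from the mature product. Once in hemolymph, it may accumulate, bind a receptor, lodge in basement membrane or be cleared by nephrocytes. A signal removed within minutes and a carrier lasting days both circulate, yet their concentrations could differ by orders of magnitude from equal amounts of RNA.

During collection, some proteins could enter a clot, which ice slows without necessarily preventing. Then comes the lane. Third-instar hemolymph is dominated by larval serum proteins, so 4 µg represents a small fraction of a microliter, most of its protein being storage material. A real hormone could easily fall below detection in all three collections.

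The controls don't close that gap. Untagged larvae establish antibody specificity, and absent cytoplasmic GFP argues against cellular contamination, so I trust the seven bands. Tagged serum protein, however, only shows that an exceptionally abundant protein is detectable. It says little about the thirteen blanks.

I would therefore conclude that at least seven of these twenty circulate and thirteen are unresolved. The 35% is a floor for the tested set, and extends only roughly to the 150, assuming representative sampling. It establishes neither that most circulate nor that most predictions are wrong.

Next I would retest the thirteen by anti-GFP capture from a much larger hemolymph pool, carrying the same negative controls and a dilute GFP spike to establish the detection limit. If four or more appear specifically, the sample has a majority and I would proceed with the screen, more confidently the higher the count. If they stay blank despite good recovery at hormone-like concentrations, I would stop treating the list as mostly circulating and screen the confirmed proteins. Until then, I would keep all 150.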